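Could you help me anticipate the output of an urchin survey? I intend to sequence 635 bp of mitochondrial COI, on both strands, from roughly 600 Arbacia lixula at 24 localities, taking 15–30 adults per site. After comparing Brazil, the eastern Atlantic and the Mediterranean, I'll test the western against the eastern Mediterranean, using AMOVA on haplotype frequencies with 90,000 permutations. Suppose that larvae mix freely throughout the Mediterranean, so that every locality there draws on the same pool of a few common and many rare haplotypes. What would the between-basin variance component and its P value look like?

I'll start with what this AMOVA responds to. It scores haplotypes as the same or different, then asks whether urchins from different basins differ more than expected from the variation among localities within a basin. With one shared pool, the true between-basin component is zero, leaving only sampling noise.

Could the many rare haplotypes mimic structure? With 15–30 adults per site, plenty will turn up in only one basin, which can look striking on a map. But the estimator corrects for finite sampling, and the permutations carry the same rare haplotypes, so they produce no systematic signal. High diversity does compress the possible fixation index, but here there is no real difference to hide.

Could something else supply a difference? Brazilian and Atlantic samples could if they stayed in the analysis, so I'd run this contrast on Mediterranean localities alone. Chance differences among recruiting cohorts could add patchiness, but they would have to line up with the basins, and adults pool several years of settlement from what is assumed to be the same source.

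I also want to check what gets permuted. The between-basin test shuffles whole localities, so their number limits its resolution. With roughly a dozen or more split reasonably evenly, there are hundreds to thousands of distinct arrangements, which is enough. Running 90,000 permutations makes the P value precise without pushing it towards significance.

I expect a between-basin component very close to zero, quite possibly slightly negative, which is read as zero. As a rough estimate, it should be within half a percent of total variance either way, with F_CT within about ±0.005 and essentially all variation lying within localities. The P value should be nonsignificant, but it need not be near 1. It could fall almost anywhere between 0 and 1, dropping below 0.05 about one time in twenty.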